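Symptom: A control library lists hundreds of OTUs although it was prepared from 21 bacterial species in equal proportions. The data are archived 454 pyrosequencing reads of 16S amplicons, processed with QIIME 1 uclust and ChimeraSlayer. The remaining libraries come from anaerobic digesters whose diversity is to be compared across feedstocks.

Likely cause: Uclust workflows can retain many artefacts, including undetected chimeras.

Remedy: Apply a light filter and review its effect on the digester libraries too. The Illumina convention, 0.005% of all reads, is only a trial value here. If the control still has several times its expected richness, examine the extras for mosaics and cross-contamination, and reprocess everything with mothur or UPARSE, which typically leave far fewer.

Caution: Do not tighten the filter just to reach 21. Abundant control species will survive while rare, real digester organisms vanish.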